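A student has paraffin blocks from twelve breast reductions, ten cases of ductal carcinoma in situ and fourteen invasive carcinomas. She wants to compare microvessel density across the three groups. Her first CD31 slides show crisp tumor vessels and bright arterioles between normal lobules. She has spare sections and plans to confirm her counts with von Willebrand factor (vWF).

**1. Would agreement between her two stains establish a fair comparison?**

No. Most normal lobular capillaries can be CD36-positive yet show neither CD31 nor vWF. Carcinoma vessels usually have CD31 without CD36, and vessels around in situ lesions span both patterns. She could therefore undercount normal vessels and exaggerate the rise with disease. Bright arterioles do not establish capillary detection.

**2. How should she obtain her densities?**

She should stain CD36 and CD31 in separate channels on one section, adding vimentin to help exclude plasma cells. After removing adipocytes by shape and merging pericytes with their vessels, she counts every profile once. Density is (CD36-only + CD31-only + double-positive vessels) / area, calculated separately for intralobular, interlobular and tumor stroma in anatomically chosen fields.

**3. What must she verify herself?**

Findings differ among laboratories, so the pattern may not hold in her material. She should titrate CD31 on lobular capillaries, validate CD36-only structures by single-file red cells, laminin sheaths and continuity with CD31-positive vessels, and calculate their share of all vessels in each group.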